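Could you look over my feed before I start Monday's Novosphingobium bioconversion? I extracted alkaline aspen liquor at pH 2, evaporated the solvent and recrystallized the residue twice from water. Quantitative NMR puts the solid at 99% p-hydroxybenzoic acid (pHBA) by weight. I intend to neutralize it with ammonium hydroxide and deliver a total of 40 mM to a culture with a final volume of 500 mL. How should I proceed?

Proceed as you intended. Extraction at pH 2 causes trouble when the whole crude oil is neutralized, because accompanying acids can multiply the ammonium load severalfold. Your crystallizations have already removed them, as the purity by weight shows, so changing the extraction would not improve this feed.

Weigh out about 2.8 g, which is 20 mmol, and neutralize it in water with roughly 20 mmol of ammonium hydroxide. Add it to your glucose medium in portions, holding residual pHBA under 20 mM, and follow product formation as you normally would.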